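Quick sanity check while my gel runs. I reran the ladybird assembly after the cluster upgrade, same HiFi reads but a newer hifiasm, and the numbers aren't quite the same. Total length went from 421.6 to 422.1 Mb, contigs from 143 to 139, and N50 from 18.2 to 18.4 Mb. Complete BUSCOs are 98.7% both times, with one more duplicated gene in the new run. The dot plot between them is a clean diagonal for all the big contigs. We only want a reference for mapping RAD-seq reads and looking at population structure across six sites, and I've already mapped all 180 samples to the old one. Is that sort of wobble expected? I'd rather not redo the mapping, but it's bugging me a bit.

Yes, that wobble is expected, and you don't need to remap. Different hifiasm versions make slightly different decisions about repeats, joins and haplotype purging. A length change of about 0.1%, four fewer contigs and one extra duplicated BUSCO are trivial, and the clean diagonal shows that the assemblies agree on structure. The differences probably sit mostly in repeats, which your mapping quality and depth filters will largely remove anyway, so they shouldn't affect population structure.

Keep the old assembly as the reference throughout, report the hifiasm version that built it, and deposit that exact FASTA. Label the new one clearly so nobody mixes them up, because hifiasm reuses contig names between runs for different sequences. Then carry on with variant calling.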